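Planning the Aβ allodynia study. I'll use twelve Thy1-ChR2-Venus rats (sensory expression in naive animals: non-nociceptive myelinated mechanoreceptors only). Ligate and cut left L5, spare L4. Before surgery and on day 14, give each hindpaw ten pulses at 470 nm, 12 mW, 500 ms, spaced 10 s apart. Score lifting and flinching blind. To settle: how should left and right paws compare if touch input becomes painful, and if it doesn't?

The left L5 axons are cut, so light on that paw will act mainly through spared L4 afferents. Before surgery it should drive only touch fibers, giving little or mild movement on either side. Each rat's baseline and right paw provide the comparisons.

Could injury switch on ChR2 in spared nociceptors? These neurons do change their gene expression, but usually by adjusting inflammatory and excitability genes while keeping their identity. A previously silent transgene would have to turn on and supply enough channel to skin terminals to fire them within two weeks. Nothing here points to that, whereas altered spinal processing of touch is an established consequence of nerve injury. I'll treat the stimulus as still selective for touch fibers.

If touch input becomes painful, the left paw should lift and flinch on clearly more of the ten pulses at day 14 than it did before surgery, while the right stays near baseline. If it doesn't, both paws should remain near their low baseline scores, with no left-sided excess.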